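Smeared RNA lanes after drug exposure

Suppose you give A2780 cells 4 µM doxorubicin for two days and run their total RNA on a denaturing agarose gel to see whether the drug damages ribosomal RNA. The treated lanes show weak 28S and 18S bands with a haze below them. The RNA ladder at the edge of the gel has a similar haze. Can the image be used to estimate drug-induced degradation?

Fix the run and repeat it before judging the drug. The ladder never met the cells or the doxorubicin, so its smear shows a fault in handling or electrophoresis.

A smear deserves a different reading when the ladder and untreated controls are intact and the haze grows with exposure. Doxorubicin does give diffuse rRNA fragments in clean A2780 cells, and Mycoplasma infection changes them to a few sharp bands, which is why a culture needs a Mycoplasma PCR before its fragments support a mechanism. Nothing happening in a culture accounts for a smeared ladder, however, so the ordinary technical diagnosis applies here.

Clean the tank, tray and comb to remove RNases. Prepare a new gel with fresh running buffer and loading solution, and check the voltage. Run a new ladder aliquot beside RNA known to be intact. If either smears, keep working on the reagents and the run. If both are crisp, rerun reserved aliquots of the treated and untreated RNA, and use that image in place of the first.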